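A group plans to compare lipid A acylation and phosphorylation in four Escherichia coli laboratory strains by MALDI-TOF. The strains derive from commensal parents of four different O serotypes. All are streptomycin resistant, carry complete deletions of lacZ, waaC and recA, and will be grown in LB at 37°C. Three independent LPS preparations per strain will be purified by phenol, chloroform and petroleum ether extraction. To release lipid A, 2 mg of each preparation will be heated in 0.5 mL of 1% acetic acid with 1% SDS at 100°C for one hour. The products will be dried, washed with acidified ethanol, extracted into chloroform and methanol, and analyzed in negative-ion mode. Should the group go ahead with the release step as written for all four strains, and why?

The main thing that could spoil a shared release step is a difference in substrate. Different O antigens could change solubility and the amount of lipid A in 2 mg. However, deleting waaC prevents addition of the first heptose, leaving no outer core to carry O antigen. All four strains should make essentially Kdo₂-lipid A, which suits your extraction and presents the same acid-labile linkage. The lacZ, recA and streptomycin markers do not alter that linkage.

Could the reagents run short? Taking this LPS as about 2,300 g/mol, 2 mg ÷ 2,300 gives 0.9 µmol. The reaction contains about 5 mg each of acetic acid and SDS, giving 5 mg ÷ 60 g/mol, or 83 µmol, of acid and 5 mg ÷ 288 g/mol, or 17 µmol, of detergent. The sample is therefore unlikely to overwhelm the acid, and there is ample detergent to help disperse this hydrophobic LPS. Residual SDS could suppress ionization, but the acidified ethanol wash is there to remove it.

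Could the treatment alter what you are measuring? The acyl linkages largely survive an hour of mild acid, but the glycosidic 1-phosphate and any pyrophosphate groups are more vulnerable. The acid is 83 µmol ÷ 0.5 mL, or about 0.17 M, so its pH is roughly (4.76 − log 0.17)/2 = 2.8. Some phosphate loss is a real risk at that pH. It should be similar across strains, but identical treatment cannot preserve a difference in a labile group that it removes. Fortunately, this LPS is small enough to examine intact by MALDI, so that risk is easy to check.

Yes, the group should go ahead as written for all four strains. As the one precaution, run an unhydrolyzed aliquot from each strain, allowing for the two Kdo residues, before treating phosphorylation patterns as biological. I expect mainly hexa-acylated, bisphosphorylated lipid A near m/z 1,797 in each, with some monophosphorylated product. I am confident that release will be comparable, and less sure that minor phosphorylated species will survive in their native proportions.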